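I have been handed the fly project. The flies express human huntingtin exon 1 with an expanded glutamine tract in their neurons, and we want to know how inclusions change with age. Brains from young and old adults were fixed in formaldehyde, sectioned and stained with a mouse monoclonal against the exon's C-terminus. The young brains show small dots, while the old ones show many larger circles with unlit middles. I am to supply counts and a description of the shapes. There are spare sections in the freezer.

A quick write-up would say that inclusions hollow out or become impenetrable with age, and would mistake one antibody's behavior for the structure of the deposit. C-terminal antibodies tend to label rims, even where another clone can label the interior. My counts could also be low, by an unknown amount.

What I need most is a second epitope imaged in the same inclusions.

I will confirm exactly where our monoclonal binds, then pair it with an antibody against the pure proline repeats from another host species. Those can label interiors, though they miss some inclusions and show diffuse protein poorly, so our original stays in the mix. I will stain both ages alongside nontransgenic brains. I will leave out retrieval, which might change the very difference I am looking for.

I should try several proline-repeat clones on the spares. Clones sharing an epitope can behave differently with glutamine length and tissue, so one failure would tell me little.

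Next I will draw a line through each inclusion's center and plot both channels. Anything visible in either channel enters the count and gets a score for each antibody: ringed, filled or unlabeled.

If the new antibody fills our circles, IgG can evidently get in, and I will write that rim and interior differ in epitope availability. If every clone gives circles, I cannot choose among poor penetration, masking and epitope loss. A fluorescently tagged line could show protein in the middle, but would say nothing about antibody entry. If I cannot get a partner antibody, I will report only that our epitope was detected at the rim, a clone-dependent pattern that proves neither an empty nor a sealed center.

I will not translate brightness into protein amount, fold or toxicity. The evidence for these tendencies is mostly qualitative and comes from cultured cells and one mouse model, so my own sections must show whether they hold in flies.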